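OmpA, a protein anchored in the bacterial outer membrane, can survive a protease treatment that digests soluble proteins inside leaky cells, possibly because it is less accessible. Trusting it as a control, one can mistake an engineered protein's disappearance for proof that it was on the surface.

Ribosomes offer a second case. EDTA separates their subunits by removing magnesium, but also releases the marker protein RPS10, so that blots for it miss an existing subunit. Each treatment reaches further than intended and spares only the more resistant components.

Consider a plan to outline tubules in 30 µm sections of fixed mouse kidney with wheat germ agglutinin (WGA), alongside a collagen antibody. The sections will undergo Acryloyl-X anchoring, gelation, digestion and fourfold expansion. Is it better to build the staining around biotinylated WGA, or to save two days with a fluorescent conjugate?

These labels must withstand a step designed to dismantle their surroundings, and the weaker attachment will fail first. The antibody could reassure as falsely as OmpA, while WGA departs like RPS10, making intact tubule borders appear broken.

The biotinylated route is the safer choice. In brain, WGA can wash out however strong the original stain, probably because Acryloyl-X finds few lysines on it, and antibody retention figures do not apply. As starting conditions, give 5–20 µg/mL biotinylated WGA overnight, wash, and give 10–20 µg/mL acrylamide-modified streptavidin overnight before gelation. After digestion and washing, apply 1 µM biotin-coupled fluorophore. Laboratories differ on the loss, and kidney needs its own test, so expand a directly labelled section in parallel. Include one without WGA, since kidney is rich in endogenous biotin.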